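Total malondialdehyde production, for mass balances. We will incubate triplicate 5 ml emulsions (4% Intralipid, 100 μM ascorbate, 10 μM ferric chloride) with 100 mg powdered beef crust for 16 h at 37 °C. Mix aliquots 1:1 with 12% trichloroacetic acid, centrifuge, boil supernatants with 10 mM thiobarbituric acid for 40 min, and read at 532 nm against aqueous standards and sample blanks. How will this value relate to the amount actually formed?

The assay sees malondialdehyde that survives the incubation and enters the acid supernatant, whereas a mass balance needs everything that formed. Malondialdehyde reacts with lysine residues and other nucleophiles, including browning products, and here it has 16 hours at 37 °C to do so. The crust is present at 20 mg/ml. If roughly half is protein, it supplies several millimolar lysine, even allowing for cooking losses, against malondialdehyde probably in the tens to hundreds of micromolar. There is thus ample capacity to trap a substantial fraction.

Acid may release some reversible adducts, but protein and insoluble crust are spun out before boiling. Whatever remains bound leaves with the pellet and never meets the thiobarbituric acid. Aqueous standards suffer none of this loss, and sample blanks correct only for background colour or turbidity. Crust could therefore lower the reading while the fatty acids oxidise just as much.

An opposing error comes from other substances that form colour with thiobarbituric acid, including crust components and any carried-over lipid peroxides that decompose on boiling. A blank without the reagent does not remove these. Their contribution may be appreciable, although centrifugation separates some of the lipid, and there is no reason for it to equal the trapping loss.

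The value will most likely underestimate total formation, by a fraction that must be measured, and should be reported as acid-extractable thiobarbituric acid-reactive substances remaining at 16 hours. To size the loss, incubate known malondialdehyde with and without crust for the full period, since a spike added at extraction would miss slow binding. Hydrolysing the whole sample before precipitation, with butylated hydroxytoluene present and HPLC detection, would recover the reversibly bound portion, though not stable adducts. Oxygen uptake or polyunsaturated fatty acid loss would show whether the crust actually reduced oxidation.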